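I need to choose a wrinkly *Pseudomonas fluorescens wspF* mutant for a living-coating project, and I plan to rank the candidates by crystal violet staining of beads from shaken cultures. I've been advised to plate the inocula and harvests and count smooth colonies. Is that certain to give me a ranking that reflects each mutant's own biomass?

No. Plating detects mixing, but it neither prevents it nor corrects the stain, which binds cells and matrix from everything attached. You still need it, because such a culture can yield roughly a third smooth colonies, an estimate from bench observation of one clone with unrecorded starting purity. Plate every candidate's inoculum and harvest, and list wrinkly and total colony-forming units beside its absorbance. Rank those showing only wrinkly colonies. Hold back mixed candidates, and trace the source by plating their stocks alongside overnights and harvests from three restreaked wrinkly colonies.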